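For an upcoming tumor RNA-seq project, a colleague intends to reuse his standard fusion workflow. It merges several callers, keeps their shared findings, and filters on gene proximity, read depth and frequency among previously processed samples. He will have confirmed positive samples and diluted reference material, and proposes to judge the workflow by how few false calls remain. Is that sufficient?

Counting false calls cannot reveal the true ones that were removed. A genuine fusion may look frequent among previous samples and be rejected even though the callers concur. This warning comes from a single pair in synthetic reference material, so he must find out how far it applies to his table. Read cutoffs sometimes cost real patient drivers as well.

The main change is to pass known pathogenic pairs through the filters whenever two or more callers find them. This adds few patient calls, most of them irrelevant, but occasionally recovers a driver. Rescued calls need independent confirmation, as do listed pairs seen by only one caller, which he should review separately.

He should then compare his positives and dilutions under three conditions: no filtering, full filtering, and full filtering with listed pairs passed through. Each missing fusion's frequency, spacing and read support will show which filter took it. This matters because the list cannot help drivers that aren't on it.

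He can reuse the workflow once the list is active and the losses are accounted for.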